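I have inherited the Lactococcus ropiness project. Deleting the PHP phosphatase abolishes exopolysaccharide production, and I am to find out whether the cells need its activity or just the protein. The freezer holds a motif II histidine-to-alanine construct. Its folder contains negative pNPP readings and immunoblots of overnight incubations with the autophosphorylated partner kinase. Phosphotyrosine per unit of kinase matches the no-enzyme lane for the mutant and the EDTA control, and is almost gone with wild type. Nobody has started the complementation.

My interpretation will depend on whether this construct is really inactive. That would be doubtful if it had been judged only on pNPP or peptides, because a PHP histidine mutant can fail on those and still dephosphorylate its partner. Here, though, the blots used the partner itself. The incubation was long enough to expose a slow enzyme, the signal was corrected for kinase loading, and wild type worked under the same conditions. I can use the construct as it is, with no need to build an arginine mutant first.

I will do an ordinary complementation.

1. I will put the wild-type and mutant genes in the same vector, with identical promoters and tags, and confirm both inserts.
2. I will introduce each into the deletion strain. The deletion and the parent, both carrying empty vector, will be my reference strains.
3. I will grow several independent transformants of each under identical conditions and harvest them at the same growth stage.
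4. I will measure exopolysaccharide per unit of biomass, subtracting a medium blank processed in the same way.
5. I will compare soluble phosphatase levels by immunoblot and check the folding of the purified proteins by circular dichroism, since a missing or misfolded protein could not serve as a scaffold either.
6. I will blot the same cultures for kinase phosphotyrosine and total kinase.

The wild-type gene must restore production before I read anything into the mutant. If the mutant is abundant and folded but behaves like empty vector, I will conclude that catalysis is probably required. If it restores production while the kinase stays hyperphosphorylated, I will report support for a noncatalytic role. I can start cloning today.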